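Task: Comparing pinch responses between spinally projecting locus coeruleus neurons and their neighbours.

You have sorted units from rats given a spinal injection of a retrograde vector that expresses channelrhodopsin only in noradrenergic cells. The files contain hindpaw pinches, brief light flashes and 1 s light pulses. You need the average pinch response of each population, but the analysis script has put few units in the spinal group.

Likely cause: A short-latency requirement can misfile a third to a half of light-excited cells, distorting both averages. Small photocurrents make spikes late, while indirect excitation is unlikely because noradrenergic activation appears to suppress neighbours.

Fix: Regroup before averaging. Count a unit as tagged whenever 1 s pulses consistently raise firing above the preceding second (paired permutation test, p < 0.01) and waveforms match, whatever its latency. Untagged cells may still project spinally.

Check: Support is sparse and varies across laboratories, so verify some slow units by antidromic collision.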